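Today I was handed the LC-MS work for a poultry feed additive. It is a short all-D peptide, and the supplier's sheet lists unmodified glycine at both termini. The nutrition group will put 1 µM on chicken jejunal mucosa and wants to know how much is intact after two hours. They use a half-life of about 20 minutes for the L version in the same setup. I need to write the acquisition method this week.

My instinct is to expect nearly the whole dose back, but what did the substitution actually change? Glycine is its own mirror image, so the terminal residues are the same as before. I cannot trust their D neighbors to keep brush-border enzymes away.

I will therefore pencil in just double the L half-life, 40 minutes. That gives 2^(−120/40), or one eighth, about 125 nM. With 20 or 80 minutes instead, I would have about 16 or 350 nM. Standards clustered near 1 µM would miss all three. Mine must span 10 to 1,200 nM in bath terms, with the lowest still measurable once quenched.

I also cannot just borrow the L version's favorite fragment, because the preferred end may switch. I will include N-trimmed, C-trimmed and doubly trimmed products.

The factor of two is thinly supported, findings elsewhere are mixed, and chicken may differ. I will first take six samples across 80 minutes, check that the natural-log plot is straight and fragments rise, and replace my guess with −0.693/slope.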